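Digesting synthetic peptides with proteasomes is meant to reveal what share of the distinct products are spliced together from fragments. Short peptides give a higher share, probably because end pieces, freed by a single cut, feed splicing readily. They therefore exaggerate splicing in whole proteins.

My other reading concerned maps of Neanderthal ancestry. At fine scales, regions that seldom recombine can appear richer in it, as though selection had favoured it. Probably the inherited segments there are just longer and easier to find. In both cases, a side property moves the score and is unevenly spread across the comparison.

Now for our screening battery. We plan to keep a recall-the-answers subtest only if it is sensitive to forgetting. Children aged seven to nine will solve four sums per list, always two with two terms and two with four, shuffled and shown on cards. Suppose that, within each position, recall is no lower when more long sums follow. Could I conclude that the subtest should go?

Recall is my spliced share or ancestry estimate, and the delay groups are my peptides or genomic regions. What differs between them on the side is each answer's own sum. In second position, an answer followed by two long sums must come from a short one, while an answer followed by none must come from a long one.

Neither reading tells me the direction. It is a separate fact that children recall long-sum answers worse, even with position balanced and no added retention time. My easier answers would get the longer waits, flattening the curve, and I might discard a working subtest.

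Before deciding, I need that cost estimated by itself. I will vary lengths independently, letting the number of long sums change between lists. Then I will fit a logistic model with child, position, session, own length and subsequent long sums. If dropping own length pulls the last coefficient toward zero, that suggests masking. I will judge the subtest on the adjusted coefficient.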